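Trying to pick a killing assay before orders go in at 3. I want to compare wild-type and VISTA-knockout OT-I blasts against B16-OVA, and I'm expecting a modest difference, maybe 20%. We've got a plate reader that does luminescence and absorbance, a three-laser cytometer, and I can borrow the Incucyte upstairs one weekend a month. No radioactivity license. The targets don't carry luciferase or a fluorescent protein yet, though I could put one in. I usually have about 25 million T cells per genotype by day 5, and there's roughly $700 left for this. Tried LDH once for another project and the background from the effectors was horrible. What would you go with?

I'd use a short flow assay counting surviving B16-OVA cells with counting beads. It needs no engineered targets, separates effector death from target death, and should fit your budget. Order CellTrace Violet and counting beads, plus a viability dye, anti-CD45 and mouse IFN-γ if you lack them.

- Keep both genotypes at a matched density of at least about 3 × 10⁶/mL, feeding by partial medium exchange. Diluted wild-type blasts can lose surface VISTA within a day, which could erase your difference.
- Treat targets overnight with 10 to 20 ng/mL IFN-γ, because B16 expresses little MHC I at baseline. Wash, label and seed 10,000 per well in a flat-bottom 96-well plate, allowing about four hours to attach.
- Dilute day 5 blasts at the last moment and add at twofold effector-to-target ratios from 8:1 to 0.25:1, in quadruplicate, with targets-only wells. That takes under a million T cells per genotype.
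- Stop after about four hours to limit VISTA loss. Pool each well's floating and trypsinized cells, add beads and count live, violet-positive, CD45-negative targets. Check that the wells are empty, since uneven detachment could swamp your effect.
- Calculate percent killing as 100 × (1 − surviving targets with T cells / surviving targets alone), using bead-normalized counts.

A 20% difference will show best at around 30 to 70% killing, so run a wild-type pilot to find that range, raising the ratios before lengthening the assay. Then compare whole curves using at least four mice per genotype across three runs, treating each mouse as one replicate. If killing is weak, pulse targets with 100 nM cognate OVA peptide. Rescue points to poor antigen presentation. Parental B16 makes a good specificity control.

Luciferase is the better choice if this becomes a routine screen, since there's no harvesting, but allow two to three weeks to make the line. The Incucyte is a useful follow-up for differences in killing speed, ideally with nuclear fluorescent targets, though monthly access makes replication slow. Crystal violet after washing off the T cells is a cheap, less precise fallback.

The density cutoff is approximate, so stain your wild-type blasts for VISTA at the start and end of the assay, with knockouts as the control. A negative result says little if VISTA was absent.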